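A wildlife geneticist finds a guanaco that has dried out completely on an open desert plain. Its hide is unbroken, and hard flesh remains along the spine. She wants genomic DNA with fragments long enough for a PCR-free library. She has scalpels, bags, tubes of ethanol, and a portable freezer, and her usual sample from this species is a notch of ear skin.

**1. Her priority should be to freeze plenty of deep muscle at −20 °C without ethanol. Why?**

In a mummified body, sheltered muscle can keep longer DNA than skin, which probably suffers more from sunlight and weather. Freezing can also preserve that muscle's DNA better than room-temperature ethanol. Muscle yields are often low and erratic, so she needs enough for several extractions.

**2. Suppose the ear notch gives much more DNA, and purer DNA. Should she submit that instead?**

Those readings cannot settle it. A given mass of DNA can consist of long molecules or tiny scraps. She must measure fragment size by electrophoresis, then judge size, amount, and purity separately. Below about 20 ng/µL, absorbance ratios are too unreliable to disqualify an extract.

**3. How sure can she be that muscle will be better?**

She should treat it as a reasonable bet. Support is thin, comes from dolphins, and varies among laboratories. She should keep skin in ethanol, compare both extracts on one gel, and use shallow sequencing to distinguish guanaco DNA from microbial DNA.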